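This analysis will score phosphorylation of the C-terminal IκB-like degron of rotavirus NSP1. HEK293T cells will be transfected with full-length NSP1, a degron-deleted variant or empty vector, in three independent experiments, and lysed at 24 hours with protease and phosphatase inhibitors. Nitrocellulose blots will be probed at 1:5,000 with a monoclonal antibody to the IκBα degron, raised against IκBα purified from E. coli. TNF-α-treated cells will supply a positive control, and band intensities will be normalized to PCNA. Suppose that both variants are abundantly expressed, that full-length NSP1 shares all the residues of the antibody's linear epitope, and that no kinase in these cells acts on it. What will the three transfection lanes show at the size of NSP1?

Follow the NSP1 molecule through your experiment. It is made in abundance, meets no kinase that acts on it, and reaches the membrane with its degron unfolded and unphosphorylated. Phosphatase inhibitors only preserve that state.

What matters is whether your antibody needs phosphate. Its immunogen was IκBα made in E. coli, which lacks IKK and would leave the degron serines unmodified. Unless that protein was phosphorylated afterwards, the antibody was raised against the unphosphorylated sequence. NSP1 shares the entire linear epitope, so I would expect full binding, readily visible at 1:5,000. The TNF-α control doesn't establish phosphospecificity just by giving a band, since unphosphorylated IκBα would also react, and stimulation may actually weaken the band as IκBα is degraded.

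You should see a clear band at roughly 55 to 60 kDa in the full-length lane, and none at that size with the degron deletion or empty vector. Endogenous IκBα should run lower, near 37 to 40 kDa. This looks exactly like degron phosphorylation, but it only reports that the epitope is present, and PCNA normalization won't change that. To score phosphorylation, use a validated phospho-Ser32/36 antibody and confirm that lambda phosphatase removes its signal, or use Phos-tag gels. The present band should survive phosphatase treatment.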